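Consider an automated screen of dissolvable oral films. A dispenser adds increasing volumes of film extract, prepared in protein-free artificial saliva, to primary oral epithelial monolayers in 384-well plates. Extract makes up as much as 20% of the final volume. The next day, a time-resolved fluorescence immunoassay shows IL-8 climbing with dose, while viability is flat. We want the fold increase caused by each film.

Let Y(d,s) be the IL-8 concentration at film dose d and saliva percentage s. The usual ratio to medium factors exactly:

Y(d,s)/Y(0,0) = [Y(0,s)/Y(0,0)] × [Y(d,s)/Y(0,s)] = V × P.

Here V is the vehicle effect and P is the product effect in that vehicle. Dispensing more extract increases both d and s. At 5–20% saliva, V can climb to roughly 15 in viable monolayers, so a steep curve is possible even when P equals one. We must therefore fix s by backfilling with blank saliva and divide by the matched blank.

Division cannot restore a response masked by strong background, so V must also be near one. Measure blanks at 1, 2.5, 5, 10 and 20%, diluting supernatants into assay range. Choose the largest s within a preset tolerance based on control variation.

V also depends on recipe, cytokine and model, so each combination needs measuring. If no percentage passes, extract in medium or evaluate three-dimensional tissue, which tends to lack a consistent IL-8 rise. Report Y, V and P. Because evidence for these magnitudes is sparse, check other donors, and confirm that a known stimulus still works.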